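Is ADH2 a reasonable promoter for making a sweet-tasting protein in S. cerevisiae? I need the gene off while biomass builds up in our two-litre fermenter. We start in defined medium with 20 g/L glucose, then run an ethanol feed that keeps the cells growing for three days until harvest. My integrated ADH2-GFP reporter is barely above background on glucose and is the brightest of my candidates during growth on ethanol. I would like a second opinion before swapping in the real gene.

Most people would go straight to ADH2 on those readings, and in your process they would be right.

The time to distrust an ethanol ranking is when a minimal-medium glucose batch is left unfed. The cells then have only their own ethanol after the diauxic shift, and ADH2 can give a small fraction of the expected expression, possibly because protein synthesis is limited by the time it turns on. That is the setting in which you would start with SSA1 for a two-day run or HXT7 for a one-day run.

You supply ethanol and keep the culture growing on it for three days. Your product will therefore be made by cells growing on ethanol, which is the condition in which you ranked the promoters. The initial glucose phase simply provides the repression you want.

Go ahead and replace GFP with your gene, keeping the locus and terminator. On the first run, confirm that the glucose clears, keep ethanol from accumulating to inhibitory levels, and record biomass and titre as you would for any new strain.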